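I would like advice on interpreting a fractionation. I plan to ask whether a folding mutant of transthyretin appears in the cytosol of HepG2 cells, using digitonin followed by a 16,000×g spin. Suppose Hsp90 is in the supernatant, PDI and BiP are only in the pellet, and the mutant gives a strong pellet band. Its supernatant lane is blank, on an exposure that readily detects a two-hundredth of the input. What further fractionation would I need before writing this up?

Fractions like these arise because a low dose of digitonin opens the plasma membrane while largely sparing the ER. Soluble proteins such as Hsp90 diffuse out, and the spin collects the cell bodies and large membranes. Small membranes can remain suspended, along with anything inside them, even when PDI and BiP pellet completely.

That matters when there is a substrate band in the supernatant, because part or all of it could be enclosed cargo. You would then clear the sample at 100,000×g for 30 minutes at 4°C and probe for ERGIC-53 before calling it cytosolic.

Your lane would be blank on a sensitive blot. Carryover can only add substrate to that lane, so there is no signal for a faster spin to correct. Hsp90 shows that extraction took place, and the ER markers show no sign of rupture.

Load equal cell equivalents and show the input dilution beside them. Extraction may be incomplete, so word the claim around what was extracted. Keep the single spin, and report that no free mutant was detected in the extract at your stated sensitivity.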